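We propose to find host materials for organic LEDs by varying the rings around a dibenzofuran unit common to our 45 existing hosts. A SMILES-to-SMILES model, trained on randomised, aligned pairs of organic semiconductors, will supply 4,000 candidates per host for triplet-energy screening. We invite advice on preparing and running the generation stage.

Review: The proposal divides each structure into fixed and variable regions, but the model receives only a line of text. With this kind of training, the head of the line tends to be conserved, probably because source and target so often start identically.

A host written from a pendant ring could therefore keep that ring and lose its dibenzofuran, making the family look poorer than it is. Support for this comes from ligands, so it needs checking in these materials.

I recommend specifying that every input begins with the dibenzofuran. Generate many atom orderings and select, for each host, the string that opens with the core and completes it earliest. Merely starting on a core atom is inadequate, as the path can turn straight into a substituent. Pilot these against canonical and randomly rooted strings at the full 4,000 outputs, sampling at temperature 1.2, and proceed if both core retention and recovery of known scaffolds improve.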